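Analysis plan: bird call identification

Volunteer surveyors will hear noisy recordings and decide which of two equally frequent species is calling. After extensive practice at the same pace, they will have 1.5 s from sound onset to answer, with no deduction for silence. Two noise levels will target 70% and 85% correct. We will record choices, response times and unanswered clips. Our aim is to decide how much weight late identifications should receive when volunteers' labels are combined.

The conventional choice would be a fixed-threshold model truncated at 1.5 s, which leaves late labels comfortably above chance. However, listeners who have learned the pace may commit on dwindling evidence even without deductions. We therefore predict very few unanswered clips and a gradual fall to approximately 50% at both noise levels.

Because earlier evidence is visual and not unanimous, we will test this by counting omissions and evaluating each listener's trial-level accuracy curve at 1.5 s, with a group confidence interval. If it holds, label weights will taper to about zero there.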